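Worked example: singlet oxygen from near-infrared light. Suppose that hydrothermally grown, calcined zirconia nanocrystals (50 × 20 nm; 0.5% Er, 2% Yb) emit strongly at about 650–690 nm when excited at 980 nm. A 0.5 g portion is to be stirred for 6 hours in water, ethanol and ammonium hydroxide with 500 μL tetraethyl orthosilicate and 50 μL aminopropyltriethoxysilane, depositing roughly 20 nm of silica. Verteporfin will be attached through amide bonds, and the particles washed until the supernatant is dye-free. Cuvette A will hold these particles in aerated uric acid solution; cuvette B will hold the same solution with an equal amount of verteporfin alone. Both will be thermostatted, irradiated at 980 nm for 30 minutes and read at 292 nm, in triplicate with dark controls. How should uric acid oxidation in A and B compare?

Cuvette A should show more uric acid oxidation. Its absorbance at 292 nm should fall relative to its dark control, while B should show little or no change.

The difference comes from what absorbs the light. Verteporfin's longest-wavelength band lies near 690 nm, and it has essentially no absorption at 980 nm, so the dye in B stays unexcited. In A, ytterbium absorbs 980 nm photons and passes their energy in successive steps to erbium, which emits red light overlapping the dye's absorption. Excited verteporfin crosses to its triplet state and transfers energy to dissolved oxygen. The resulting singlet oxygen oxidises uric acid, destroying its 292 nm band.

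The strong emission describes the uncoated crystals, so it is reasonable to ask whether the silica could spoil it. To change the comparison, the shell would have to extinguish the red light or move it away from the dye's band. Silica is transparent at both the excitation and emission wavelengths, and a 20 nm layer adds little scattering. Erbium's emission arises from shielded 4f levels of ions within the zirconia lattice, so a coating applied under mild conditions barely shifts it. Brightness may change modestly, and can even improve because the shell keeps water, a quencher, away from surface ions. The coated particles will still deliver red light to the dye, which sits on the outside in contact with oxygen and uric acid.

Thermostatting limits warming from water's absorption at 980 nm, which both cuvettes share, and the dark controls account for adsorption onto the particles. The size of the loss in A will depend on light intensity and dye loading, but only A has a working route from near-infrared light to singlet oxygen.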